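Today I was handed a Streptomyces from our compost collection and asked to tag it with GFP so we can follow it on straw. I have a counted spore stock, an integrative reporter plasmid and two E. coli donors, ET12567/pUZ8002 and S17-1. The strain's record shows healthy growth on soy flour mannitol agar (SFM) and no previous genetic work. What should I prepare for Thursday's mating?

I need casein starch agar as well as SFM, both with 10 mM MgCl₂. Healthy growth doesn't guarantee transfer, and the wrong agar could leave me with nothing. I can't predict the winner, so I'll split every mating between them on Thursday. Both donors go in, because S17-1, despite methylating its DNA, can be over ten times as productive. I'll hold the plates ten days or longer and save late, shiny, sporeless colonies. They may be exconjugants, so I'll restreak them under selection without added magnesium or calcium, then check by PCR.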